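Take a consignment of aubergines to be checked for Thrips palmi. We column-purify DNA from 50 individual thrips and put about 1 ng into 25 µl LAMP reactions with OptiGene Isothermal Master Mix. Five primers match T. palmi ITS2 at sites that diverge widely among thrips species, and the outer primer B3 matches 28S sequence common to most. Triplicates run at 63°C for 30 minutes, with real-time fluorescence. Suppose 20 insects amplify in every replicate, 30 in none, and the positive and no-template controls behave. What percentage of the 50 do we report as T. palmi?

The B3 primer would bind DNA from most thrips, so we might wonder whether other species could amplify. However, B3 only helps to displace strands at the start of the reaction. Exponential amplification depends on the inner primers recognising their sites and forming the looped product, and those sites lie in the divergent ITS2. A species that matched only B3 could not sustain the reaction, so the shared site costs us little specificity. With purified DNA, a short run, unanimous triplicates and well-behaved controls, we can take the calls as they stand. We report 20 of the 50 insects tested, or 40%, as T. palmi.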